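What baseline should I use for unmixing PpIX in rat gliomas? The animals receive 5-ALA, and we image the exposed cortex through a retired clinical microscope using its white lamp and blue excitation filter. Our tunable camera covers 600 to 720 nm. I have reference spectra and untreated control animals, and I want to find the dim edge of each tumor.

Use a straight line that may tilt either way. Reflected lamp light leaking past that filter increases toward 720 nm and can swamp the falling autofluorescence. A downward-only baseline therefore widens your errors and probably underestimates the dim edge. Fit b₀ + b₁(λ − 660)/60 without bounds, alongside nonnegative PpIX and photoproduct terms. Accept a pixel only when its PpIX amplitude is larger than that fit's 99.99% confidence half-width. The line is a practical choice without proof of being best, so check your controls for patterned residuals.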